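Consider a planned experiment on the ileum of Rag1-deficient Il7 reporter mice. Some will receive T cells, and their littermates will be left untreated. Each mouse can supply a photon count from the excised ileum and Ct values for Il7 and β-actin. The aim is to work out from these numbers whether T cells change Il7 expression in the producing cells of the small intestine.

Measure light, relative mRNA and epithelial size in the same animals at one time point, because the two expression readouts depend on different things.

Let N be producer number and e be light per producer. Under matched imaging, total light is L = N × e. Let f be the producers' share of cells, m their mean Il7 mRNA, and b the mean β-actin mRNA across all cells. The qPCR ratio is then R = f × m / b.

L can thus fall through N while R rises through f or b, with e and m unchanged. In the colon, transfer does thin the wall, lower light and modestly raise R, although which terms drive that rise is unsettled. Results differ between labs, and ileal effects may be smaller because overgrowth there is weaker, so check your own tissue.

Image each ileum, then section and extract matching segments. Two further validated references test b, but leave f and m entangled. Thickness does not count N. Report L, R and epithelial measurements separately, and sort producers before claiming a change in m.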